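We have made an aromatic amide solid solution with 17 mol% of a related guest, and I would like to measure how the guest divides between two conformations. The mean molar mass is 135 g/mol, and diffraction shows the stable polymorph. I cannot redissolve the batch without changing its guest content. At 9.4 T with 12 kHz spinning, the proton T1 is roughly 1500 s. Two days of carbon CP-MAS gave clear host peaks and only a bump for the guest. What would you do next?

Each CP scan spends proton magnetization that must then recover, and rigid crystals have little motion to drive that recovery. Your two days therefore bought only about ninety scans, and doubling the time would add just 40% to the signal-to-noise.

I would ball-mill 150 mg with 2.4 mg of anhydrous CuCl2, which is 1.6 mol%, completely dry at 30 Hz for half an hour. Even without co-crystallization, this paramagnetic treatment can take T1 to roughly a second and keep your polymorph, making the experiment some thirty times more sensitive.

Hold back some original powder and compare diffraction patterns, watching for extra phases, a halo or shifted peaks. If it has changed, mill another portion less vigorously. Next, run saturation recovery over 0.01–30 s, with a few far longer delays to reveal poorly doped material. Collect overnight at 1.3 times the measured T1 and deconvolute the guest signal.

The conditions have not been widely tested, and milling could alter the conformer ratio unnoticed, so cross-check it against an undoped single-crystal refinement.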